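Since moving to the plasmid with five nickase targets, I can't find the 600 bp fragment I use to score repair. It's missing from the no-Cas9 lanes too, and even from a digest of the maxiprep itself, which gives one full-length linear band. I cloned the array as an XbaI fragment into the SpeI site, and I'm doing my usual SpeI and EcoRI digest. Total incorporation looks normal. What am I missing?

You almost certainly destroyed the SpeI site during cloning. XbaI and SpeI leave compatible overhangs, but neither enzyme recuts the hybrid junctions. With XbaI at both ends of the insert, only EcoRI still cuts, which gives your single full-length band. Normal incorporation fits with an otherwise healthy plasmid.

To confirm, digest the maxiprep with each enzyme separately, alongside the parent plasmid. SpeI should linearize the parent and leave the new plasmid uncut, while EcoRI should linearize both. If SpeI also fails on the parent, replace the enzyme.

There are three ways forward, in the order I'd try them:

- Replace SpeI in the digest. Find a unique site on the far side of the array from EcoRI, giving a fragment of roughly 0.5 to 1.5 kb. Check that neither enzyme cuts within the insert and that Dam or Dcm methylation won't block the new site.
- Use a new flanking pair if EcoRI is awkwardly placed. Aim for a few hundred bases on each side of the array, so small deletions during repair don't remove a site.
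- Restore SpeI by mutagenesis if you need the original digest. Restore only the junction farther from EcoRI, since restoring the nearer one would separate the array from your scoring fragment.

Even with SpeI restored, expect the band at 600 bp plus the insert length. When comparing with the old plasmid, correct the signal for fragment length and normalize to a distant backbone fragment, then express repair relative to the matching no-Cas9 sample. If the digest works but you see no repair, try a single target, since tandem targets can suppress repair synthesis in egg extract, possibly because Cas9 stays bound.

Test the new digest on the maxiprep before using more extract. I'd also send that prep for whole-plasmid sequencing, which confirms both junctions, the number of targets and their orientation. The insert could have gone in either way, and that determines which strand gets nicked.

Keep any leftover DNA from your time courses. Even the samples already digested can be cut with the new enzyme, so you may not need to repeat those experiments.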